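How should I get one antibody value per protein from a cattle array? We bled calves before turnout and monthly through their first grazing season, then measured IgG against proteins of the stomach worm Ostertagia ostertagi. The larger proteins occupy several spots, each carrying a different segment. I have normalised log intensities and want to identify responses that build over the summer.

Most people would take the brightest segment, which works for asking whether a protein is recognised at all. For a time course, it can fail. A segment that levels off early may stay on top all summer, concealing gains elsewhere in the protein. Checking for a change of winner would reveal nothing.

First see whether the segments travel together. Compute Pearson correlations across bleeds for each segment pair within each calf, then average over pairs and calves for each protein. Be suspicious of strongly bound proteins that correlate no better than those near background. Plot their segments by month and look for saturation in the raw readings.

If one sits high and level while others climb, add all the log signals, including the high one, and divide by the number of segments. Use the same set every month. Should that average barely move, also show the dominant segment and the rest separately.

Support for this comes from limited human data, so check before switching. Averaging would dilute a lone, unsaturated responder.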